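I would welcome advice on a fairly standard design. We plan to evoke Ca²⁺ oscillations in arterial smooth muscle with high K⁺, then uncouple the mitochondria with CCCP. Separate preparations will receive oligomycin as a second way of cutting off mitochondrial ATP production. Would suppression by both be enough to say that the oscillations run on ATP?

What stands out is that your argument needs oligomycin to act solely through ATP. In opened male rat mesenteric arteries at 20°C, with 30 mM K⁺ and wortmannin, it curbs oscillations at least partly by driving up reactive oxygen species (ROS). CCCP reaches a similar endpoint differently. Results across laboratories are mixed, and other conditions may change the outcome, so test your own arteries.

Give each inhibitor at 1 µM, alone or with 10 µM of the mitochondrial antioxidant MitoTEMPO. Add vehicle and MitoTEMPO-only controls, which must remain oscillatory, and record before and after treatment at matching intervals. Read total ROS in addition to superoxide, which can look flat despite a rise.

Should oligomycin do nothing, confirm its activity and use it normally. Should MitoTEMPO protect the oscillations by more than its independent effect, drop the ATP claim for that portion. If protection fails, establish that the antioxidant stopped any ROS increase. For all inhibition left over, measure ATP before you name a cause.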